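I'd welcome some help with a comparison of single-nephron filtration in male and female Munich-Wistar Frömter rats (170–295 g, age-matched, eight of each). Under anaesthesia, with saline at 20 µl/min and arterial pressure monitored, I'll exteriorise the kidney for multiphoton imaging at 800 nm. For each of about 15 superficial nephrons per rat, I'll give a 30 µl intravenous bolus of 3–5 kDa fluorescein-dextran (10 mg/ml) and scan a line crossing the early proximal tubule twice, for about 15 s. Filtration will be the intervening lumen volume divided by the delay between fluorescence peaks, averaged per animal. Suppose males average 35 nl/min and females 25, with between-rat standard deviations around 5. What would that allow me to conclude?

You could conclude that, under these anaesthetised conditions, superficial nephrons filter faster in males than in age-matched females, by about 10 nl/min, or 40%. With eight rats per sex and standard deviations of 5, the standard error of the difference is 2.5 nl/min. That gives a 95% confidence interval of roughly 5 to 15 nl/min and a p value near 0.001. Averaging per animal is correct, because the rat is the independent unit.

The repeated boluses deserve a moment's thought, since drift between injections could distort those averages. Fifteen injections total 450 µl, equivalent to about 23 minutes of your maintenance saline, and they are spread across the imaging session. Each is well under 1% of a plasma volume of roughly 7 to 12 ml. That is too little to shift filtration appreciably. The load is slightly greater per gram in the smaller females, so any expansion would tend to narrow the gap.

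Leftover dye is similarly unimportant. Dextran of 3–5 kDa is freely filtered and is quickly diluted and cleared, so each new bolus arrives as a sharp peak over a low background. You measure the delay between two peaks from the same bolus, and a raised baseline does not move them. Random timing error is reduced about fourfold by averaging 15 nephrons, and whatever remains is already included in your between-rat standard deviation. None of these could plausibly create a 40% difference between groups given the same protocol.

Report the individual animal means, the difference and its interval, together with arterial pressure and body and kidney weights. Males are normally heavier at the same age, so describe this as a difference in absolute filtration per nephron, which may partly reflect their size. On those terms, 35 versus 25 nl/min is a sound sex difference.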